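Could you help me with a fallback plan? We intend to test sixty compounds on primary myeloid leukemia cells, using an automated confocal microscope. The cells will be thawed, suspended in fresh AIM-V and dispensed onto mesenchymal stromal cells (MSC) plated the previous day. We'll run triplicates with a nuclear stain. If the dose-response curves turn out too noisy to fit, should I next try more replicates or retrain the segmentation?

Before either, examine the moment when one cell type lands on a settled carpet of another, bringing unused medium with it. The carpet can come away and roll both into lumps. We don't know the mechanism, but repeated measurement won't recover cells that can't be told apart.

For you, that would mean detached MSC, erratic leukemia counts and unreliable potencies. Extra replicates would spend patient material on the same fault. Open the vehicle images and look for holes, mixed clumps and low MSC counts. If the layer is continuous, look elsewhere for the noise.

Leukemia cells in fresh serum-free medium can cause this detachment, so I'd use conditioned medium from the first run. The evidence is modest, but it seems to protect the layer while preserving drug responses. Give rinsed, 70% confluent MSC dishes AIM-V for three days. Collect and centrifuge it when you thaw, and use it undiluted for the suspension. Leave the wells' medium in place, gently add half that volume, and wait 24 hours before dosing.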